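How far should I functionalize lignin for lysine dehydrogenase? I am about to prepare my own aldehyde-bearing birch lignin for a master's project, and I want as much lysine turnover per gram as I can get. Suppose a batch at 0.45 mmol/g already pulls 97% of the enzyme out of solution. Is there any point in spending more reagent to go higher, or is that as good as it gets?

Yes, go higher, because that 97% tells you only that the protein has left the liquid. Lysine dehydrogenase sticks almost completely to sparse and dense lignin alike, but the sparse material delivers only around a thirtieth as much activity. The usual rule of keeping reactive groups few backfires here. A layer of branched polyethyleneimine, which holds the enzyme reversibly, doubles or triples the activity again. Make your lignin at about 1.5 mmol/g, coat it, reduce with borohydride and wash before adding enzyme, then score each batch by units on the washed solid divided by units offered.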